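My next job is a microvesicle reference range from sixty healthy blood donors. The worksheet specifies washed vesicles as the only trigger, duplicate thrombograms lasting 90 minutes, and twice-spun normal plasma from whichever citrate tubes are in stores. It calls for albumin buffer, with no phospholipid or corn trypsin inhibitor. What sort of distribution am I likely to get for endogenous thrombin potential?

A range depends on its extremes, and my lower extreme will be a tiny push against a system designed to resist tiny pushes. An inhibitor that strong inputs soon overwhelm can stall weak ones for much of the observation period. The resulting failures are concentrated at one end.

Here that means tissue factor pathway inhibitor (TFPI) delaying the quieter donors until their curves cannot finish. I could lose more than half, with poor agreement among the late starters. I would get a distribution with its bottom missing, set the lower limit too high, and later call normal people abnormal.

Leaving out the additives won't prevent this. I need to neutralise TFPI, so I'll add a 15-minute incubation of the plasma at 37°C with inhibitory antibodies, working from 100 µg/mL. I also can't take just any tubes, since contact activation could then lift the blank. I'll order low-contact-activation citrate tubes and discard the first of each draw. Before running all sixty, I want to see flat treated blanks for 90 minutes and complete, matching duplicates from the weakest pilot donors.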